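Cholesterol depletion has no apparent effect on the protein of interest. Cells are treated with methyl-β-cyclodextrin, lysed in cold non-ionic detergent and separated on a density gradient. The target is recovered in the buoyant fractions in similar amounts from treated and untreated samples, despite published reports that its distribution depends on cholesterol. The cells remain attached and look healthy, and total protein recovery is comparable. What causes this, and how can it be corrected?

The likeliest cause is that too little cholesterol was removed. Healthy cells and normal protein recovery say nothing about depletion, so measure cholesterol per milligram of protein with an enzymatic assay, aiming for a fall of roughly 40 to 60%. Wash off the serum and treat with fresh 5 to 10 mM methyl-β-cyclodextrin in serum-free medium for 30 to 60 minutes at 37°C. Use subconfluent cultures and a generous volume, check viability, and lyse immediately, since returning cells to serum replenishes cholesterol.

If cholesterol has fallen, the next suspect is an extraction too mild to show the change. With too little detergent per cell, or a gentle one such as Brij or Lubrol, ordinary membrane survives and floats too. Blot the existing fractions for transferrin receptor, which should remain in the dense fractions. If it floats, use 1% Triton X-100 for 30 minutes on ice and reduce the cell input two- to fourfold, keeping the ratio identical between samples.

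Even a clean cold extraction can miss a weakened association, because loosely held protein may still resist Triton at 4°C. A warmer extraction may reveal it. The right temperature depends on the system, so try several around 20°C on untreated cells and pick one where the target is just beginning to dissolve. Then compare both samples at that temperature, in a controlled block for a fixed time.

The gradient can also conceal a shift. A 5/30 or 5/35% sucrose step collects membranes of quite different densities at one interface. Run equal volumes of every fraction, express the buoyant signal as a percentage of the total, and try a continuous gradient if needed.

Finally, the target may sit in a pool that the treatment hardly affects. Short treatments act mainly on the plasma membrane, so a largely intracellular protein can keep floating. Surface biotinylation lets you follow the surface pool separately. Alternatively, deplete for 24 to 48 hours with a statin in lipoprotein-deficient serum, adding a little mevalonate to preserve prenylation.

If cholesterol falls, transferrin receptor dissolves and a known sensitive marker shifts while your target matches the untreated sample even in the warmer extraction, accept that its flotation is insensitive under these conditions. A GPI-anchored protein is a reasonable marker, as caveolin and flotillin can be stubborn. If the target does shift, confirm specificity by restoring cholesterol with cholesterol-loaded cyclodextrin.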